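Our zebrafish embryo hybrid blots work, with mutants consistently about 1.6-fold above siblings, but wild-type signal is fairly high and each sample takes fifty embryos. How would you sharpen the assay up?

I would first find out how much wild-type signal survives RNase H, since S9.6 also binds double-stranded RNA and embryos are RNA-rich. Split one prep into mock, RNase H, RNase III plus T1, and all three enzymes.

- If RNase III plus T1 lowers the background, make that digestion routine. Avoid low-salt RNase A, which attacks hybrids.
- If signal survives everything, deyolk, repurify and titrate the antibody, including a secondary-only control.
- If RNase H alone clears it, the baseline is real, and 1.6-fold may be the true effect.

To save embryos, spot 25 to 200 ng, choose the lowest clearly measurable loading in the linear range, and try pools of 15 to 20 with small elution volumes. Match stages, normalize to dsDNA, and compare RNase H-sensitive signal across at least three clutches.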